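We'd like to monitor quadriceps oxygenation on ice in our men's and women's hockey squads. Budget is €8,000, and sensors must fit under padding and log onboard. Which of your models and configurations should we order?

I'm an AI assistant, so I have no models of my own to sell, but my pick would be Moxy monitors. They are small, water resistant, record onboard and are widely used in sport. Budgeting roughly €1,000 each, aim for five or six, leaving money for VAT, software and adhesives. Confirm prices and specifications in a current quote.

Two alternatives are worth pricing:

- Train.Red sensors suit coaching through an app and may cover more players for the money. Check that the model quoted stores a full session without a phone nearby.
- Artinis PortaMon is better for research needing detailed haemoglobin signals, but one unit could take most or all of your budget.

I would set them up this way:

- Use one sensor per player and rotate the set between squads. Use both legs only if asymmetry is your question.
- Place it on the vastus lateralis at a recorded distance above the patella, clear of pad edges. Secure it with tape, a light shield and compression shorts, avoiding firm pressure.
- Choose the fastest update rate with minimal smoothing, because shifts last only about 30 to 60 seconds. Check that memory and battery cover a session at that setting.
- Synchronise the sensors with video or a shift log, and record two minutes of seated baseline. Measure falls from easy skating, since starting to move can itself shift the reading.

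Before ordering, measure fat thickness at the sensor site in both squads. Beyond roughly 10 to 12 mm of skin and fat, readings can largely reflect fat and look high and flat. Even a few millimetres can blunt the fall, because fat desaturates less than muscle, and a dearer sensor or slightly wider optode spacing is unlikely to fix that. Women tend to have more thigh fat, so compare each player's desaturation and recovery against their own previous sessions. If you do compare players or squads, first plot fall against thickness within each squad and account for any trend.

Ask for a loan unit, or buy one first, and try it in full kit on your leanest and least lean players. You want a clear fall during a hard shift and a complete download afterwards. Check league rules before using sensors in matches.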